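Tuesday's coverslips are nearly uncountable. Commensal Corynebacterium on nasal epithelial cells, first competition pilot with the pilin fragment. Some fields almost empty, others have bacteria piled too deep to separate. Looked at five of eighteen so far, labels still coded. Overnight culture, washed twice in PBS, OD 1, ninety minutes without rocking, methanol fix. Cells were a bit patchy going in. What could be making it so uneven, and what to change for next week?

The likeliest cause is a clumpy inoculum, as corynebacteria aggregate readily and ninety static minutes at OD 1 lets the clumps settle. Patchy cells would add to that. Before decoding, check whether the empty fields lack cells and whether the piles sit on cells or bare glass. Score all eighteen for clumping, then decode, because piles mainly in the pilin group would suggest the fragment is agglutinating the bacteria, or possibly bridging from the cells to their pili, which could hide inhibition.

Next week, pass the washed suspension through a 27-gauge needle several times, spin at about 100 g for two minutes, and set the OD using the upper portion. Check a drop under the microscope, with and without fragment. Try OD 0.05, 0.1 and 0.3 for 45 to 60 minutes with gentle rocking, and wash three times before fixing. If clumps persist, try a log-phase culture or a 5 µm filter. If only the fragment causes them, spin it hard and lower the dose. Failing that, block with a different protein that binds the same receptor, if one is known.

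Grow the cells to an even monolayer on collagen-coated coverslips, and inspect them before and after washing to catch any lifting. Aim for roughly 5 to 20 bacteria per cell in the controls. Tuesday's set may still give a rough comparison as the percentage of cell area covered.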